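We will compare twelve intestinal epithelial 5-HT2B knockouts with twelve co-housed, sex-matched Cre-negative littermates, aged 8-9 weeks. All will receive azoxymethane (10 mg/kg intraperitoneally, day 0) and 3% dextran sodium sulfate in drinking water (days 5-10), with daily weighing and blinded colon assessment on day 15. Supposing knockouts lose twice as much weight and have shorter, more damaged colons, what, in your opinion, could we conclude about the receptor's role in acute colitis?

The detail that stands out is the azoxymethane, which makes this the opening phase of a tumour protocol. It damages DNA and kills some crypt cells, so a greater sensitivity to it in the knockouts could, in principle, appear as worse colitis.

For that to explain the result, a single standard dose would have to leave substantial injury selectively in the knockouts. The burst of crypt apoptosis occurs mainly within the first day, and the epithelium largely renews itself over the five days before DSS begins. Both genotypes receive the same dose, and by itself it does not normally cause ulceration or marked colon shortening. Five days of 3% DSS readily causes both. Your daily weights will also show when the groups separate, and similar weights through day 5 followed by divergence during or after DSS would fit a difference in colitis. I would regard DSS as the main source of injury and simply name the model as azoxymethane/DSS when reporting it.

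The comparison is otherwise sound. Co-housed, sex-matched littermates limit differences in microbiota and genetic background, and twelve per group is reasonable for an effect this large. Colon length and blinded damage scores place the problem in the intestine, which weight loss alone could not do.

You could conclude that epithelial 5-HT2B protects against acute colitis in this model, since its loss worsens both clinical disease and tissue damage. Day 15 falls five days after DSS withdrawal, so that protection could come from less initial injury, faster repair, or both. Earlier weight loss in the knockouts would favour greater injury, while a similar initial fall with delayed recovery would favour impaired repair. Either pattern supports a protective role for the receptor.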